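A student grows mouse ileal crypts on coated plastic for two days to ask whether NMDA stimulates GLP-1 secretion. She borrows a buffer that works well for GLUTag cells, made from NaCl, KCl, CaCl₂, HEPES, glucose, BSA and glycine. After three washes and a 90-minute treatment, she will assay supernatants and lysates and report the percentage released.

**1. What could a quick reading of her percentages get wrong?**

It could mistake detachment for secretion. Her buffer lacks Mg²⁺, which crypt integrins probably need to grip matrix. Neither calcium nor success with GLUTag cells assures attachment. Since release is 100 × supernatant / (supernatant + lysate), losing half the lysate almost doubles a low value.

**2. How should she proceed?**

She should include 1.2 mM MgCl₂ in washes and, by default, treatments. Evidence for detachment is limited and no safe threshold is known, so any reduction needs a pilot. She should put spare wells through the whole procedure at 1.2, 0.6, 0.3 and 0.1 mM, counting the same fields before and afterwards. She can adopt the lowest level matching 1.2 mM for attachment, LDH leakage, basal release and forskolin/IBMX response. Every later run needs attachment checks, spun supernatants and a comparison of total hormone.

**3. Would no response then mean no receptors?**

It would not, because Mg²⁺ blocks most channels at rest. She could try mild KCl depolarization, comparing NMDA plus KCl against KCl alone.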